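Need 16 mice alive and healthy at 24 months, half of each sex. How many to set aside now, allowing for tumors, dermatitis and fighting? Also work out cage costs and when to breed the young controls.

I'd set aside 32 mice, 16 of each sex, assuming C57BL/6. Roughly 70% should reach 24 months, and losing another 15% of those to tumors or dermatitis leaves about 19 usable. If eight per sex is a hard minimum, I'll start with 40, since 32 could easily leave one sex short.

For costs, I'm assuming $1.25 per cage per day and about 710 days from weaning, until I've checked our rate:

- With 32 mice at four per cage, eight cages cost about $7,100.
- With 40 mice, ten cages cost about $8,900.
- Splitting fighting males into two extra cages for 18 months adds about $1,400.
- Breeding and holding 16 young controls adds about $800.

For three-month-old controls, I'll set up four or five pairs when the cohort reaches 20 months, allowing a week or so for mating and three for gestation. The breeders need to be young and from the same colony.

I'll group males with littermates at weaning, never remix them, and move old nesting material over at cage changes. Trimming hind nails at the first scratching helps with dermatitis. From 18 months I'll check weight and body condition weekly, with endpoints agreed with the vet, and at harvest I'll look for hidden liver and spleen tumors before counting any mouse as healthy.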